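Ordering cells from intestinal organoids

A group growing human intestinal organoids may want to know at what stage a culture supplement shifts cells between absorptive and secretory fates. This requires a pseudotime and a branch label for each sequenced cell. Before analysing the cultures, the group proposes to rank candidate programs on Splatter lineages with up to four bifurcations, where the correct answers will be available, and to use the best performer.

Programs should be ranked on two differently constructed simulators. Generate Splatter and PROSSTT trees with equal bifurcation ranges and cells per branch, apply every program to both, and report pseudotime and branch accuracy for each number of bifurcations.

One simulator is insufficient because the shape of its data can favour particular methods. Splatter embeddings frequently bring branch ends and forks close to earlier parts of the tree. Diffusion-map pseudotime withstands these short-circuits, but Monocle2's deteriorates as they become more numerous. On sparsely sampled PROSSTT lineages, DDRTree-based programs can take the lead in pseudotime, although diffusion maps remain best at assigning branches.

This behaviour is established for Splatter with largely default count settings. With parameters fitted to organoids it has to be checked, for instance by counting nearest-neighbour links between non-adjacent branches in each embedding. The branches probably diverge too little, but merging by noise or embedding has not been ruled out, so overlapping trees should not simply be deleted.

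For the organoids, prefer a program whose advantage survives both simulators, judging ordering and branch assignment separately.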